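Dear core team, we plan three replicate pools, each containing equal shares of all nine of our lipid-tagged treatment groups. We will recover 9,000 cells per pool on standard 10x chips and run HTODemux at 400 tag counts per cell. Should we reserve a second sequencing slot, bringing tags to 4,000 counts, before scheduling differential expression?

Thanks for asking early. Batch effects are most people's concern, but each pool includes every treatment.

We would look at how anomalies get counted. When anything above background is accepted as real, ordinary fluctuations in a big dataset can overwhelm the true cases. In crystal screens for bound compounds, for instance, mobile protein loops produce apparent hits even with no compound added.

Your equivalent is a lone cell scoring positive for a second tag and being dropped, costing statistical power. Although evidence is limited, HTODemux and GMM-Demux can do this increasingly beyond an optimal depth, probably because of trace contamination. Waiting could leave you with fewer cells.

Schedule the analysis after the first run. As you will exceed roughly 100 counts, use demux_tags or deMULTIplex2. Your loading predicts 7.2% doublets, so about 6.4% should be called between groups. Check also for a deficit of doublets, a risk with hashSolo or lowered-threshold hashedDrops, and excess unassigned cells, a risk with default hashedDrops. Request the second slot only if the tags prove sparse or noisy.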